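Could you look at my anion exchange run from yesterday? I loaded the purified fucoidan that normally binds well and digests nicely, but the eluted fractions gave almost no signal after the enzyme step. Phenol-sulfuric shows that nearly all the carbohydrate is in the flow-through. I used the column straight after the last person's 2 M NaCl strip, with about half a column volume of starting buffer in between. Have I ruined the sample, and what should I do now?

Your sample is almost certainly fine, so keep the flow-through and wash. Half a column volume would have left the column too salty for fucoidan to bind, and salt doesn't damage it.

Equilibrate with five to ten column volumes of starting buffer, until outlet conductivity and pH match the buffer going in. The flow-through picked up that salt, so dialyse it or dilute it until its conductivity is close to your usual load. Then reload and elute as normal, keeping everything until phenol-sulfuric confirms binding. Desalt the fractions before digesting, since salt can inhibit the enzymes.

If it still runs through at low conductivity, clean the column or use fresh resin. And if you only needed fucoidan for digests, it was already pure, so just desalt the flow-through and use it.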